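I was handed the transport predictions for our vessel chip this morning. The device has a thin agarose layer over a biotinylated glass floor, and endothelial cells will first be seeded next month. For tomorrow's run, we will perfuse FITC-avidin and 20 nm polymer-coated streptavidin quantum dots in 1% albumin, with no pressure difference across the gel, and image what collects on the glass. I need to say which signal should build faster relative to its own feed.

My instinct is to go by diameter, so I should check that both probes have the same way across. That assumption becomes unsafe with cultured endothelium. There, dots of this kind seem to go through the cell bodies while proteins squeeze between cells, and the dots can show several times the apparent permeability of avidin.

Tomorrow's chip has no cells in it, though. Both probes must diffuse through the same water-filled spaces in the agarose, so size is the right guide.

The Stokes–Einstein relation gives D = kT/(6πηr), where r is the hydrodynamic radius and η is the viscosity. Avidin is roughly 7 nm across and the dots are 20 nm, so avidin should diffuse about three times faster in free solution. Any sieving by the gel should widen that gap. Since both cross the same thickness, I expect their permeabilities to follow the same order.

I will predict that avidin accumulates faster, divide each capture slope by its own luminal intensity, and compare them as usual.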